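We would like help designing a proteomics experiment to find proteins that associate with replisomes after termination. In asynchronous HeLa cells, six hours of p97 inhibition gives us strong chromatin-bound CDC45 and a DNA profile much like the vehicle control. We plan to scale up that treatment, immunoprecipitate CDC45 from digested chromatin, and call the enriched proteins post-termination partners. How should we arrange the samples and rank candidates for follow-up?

Your ranking depends on what kind of replisome you collect, so settle that before scaling up. Several hours of p97 inhibition appears to stall the whole cycle. With every phase slowed, the DNA profile can stay normal while many cells sit with unfinished forks. Those forks contain CDC45, and their partners would enter your list under the wrong name.

Run this small experiment first.

1. Label cultures with 10 µM EdU for 30 minutes before any treatment, and take a starting sample.
2. Remove the EdU and add vehicle or your intended inhibitor dose.
3. Collect after three and six hours, and at the time a pilot shows that controls complete S phase. Stain for DNA, EdU and phospho-histone H3.
4. Express the progress of undivided labelled cells as (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Confirm that controls rise from roughly 0.5 towards 1, then compare the treated cells. Also score labelled cells that reach 4N or reappear in G1.
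5. Compare mitotic fractions, and assess synthesis in separate cultures pulsed with EdU at the endpoint.

The comparison in step 4 decides the design. If treated cells keep pace and synthesis holds up, excess CDC45 in G2 supports your interpretation, and you can proceed with drug and vehicle samples.

A lag is more likely, although its size needs measuring in your cells. In that case, treat the drug sample as a possible mixture of stalled and terminated replisomes. Sorting near-4N cells will not reliably separate them, because nearly replicated cells can still contain forks. Add LRR1 or UBXN7 depletion with a matched control, and verify that it retains CDC45 while leaving EdU incorporation normal.

For the proteomics, use independent replicates and a control immunoprecipitation, and normalise to recovered helicase subunits. Give priority to proteins enriched after both depletion and inhibition. Leave drug-only hits unassigned, since they may reflect fork stalling or other functions of p97.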